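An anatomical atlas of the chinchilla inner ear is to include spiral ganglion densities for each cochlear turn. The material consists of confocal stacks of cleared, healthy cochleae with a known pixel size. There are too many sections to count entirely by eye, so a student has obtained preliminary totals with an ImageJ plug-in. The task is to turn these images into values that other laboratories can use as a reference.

Begin with what a counter such as ITCN measures. It searches for intensity peaks of a given width and separation. Its total is A = T + B, where T is the number of real neurons detected and B is the number of other peaks accepted. Matching the width to the cells does not eliminate B, because acceptance also depends on a detection threshold.

1. Establish that threshold, since it can dominate the error. ITCN from the official ImageJ website reportedly has no field for it, in which case assume 0.0. Weak peaks then probably swell B. In guinea pigs, the resulting totals are around 1.6 times manual ones.

2. Reduce B by recounting at 0.1 with the version from the Center for Bio-Image Informatics at UC Santa Barbara. Convert cell diameter and spacing to pixels for your images, and outline Rosenthal's canal in about five mid-modiolar sections per region.

3. Measure the remaining bias. Have a subset of those exact outlines, drawn from every turn, counted by someone who cannot see the automated results. Call these counts M.

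4. Assume that A is roughly proportional to M on average. It follows that the correction is k = sum of M / sum of A over that subset, and the estimated neuron count elsewhere is k × A. Compute k separately for each turn, because the excess can vary along the cochlea.

5. Recognise the special case. Inverting 1.6 gives about 0.63, the fallback for guinea pig whole-cochlea means counted at 0.0. It has had little testing, is unreliable for single sections and never applies to counts made at 0.1. A chinchilla atlas requires its own k.

6. Normalise by area. Neurons per 10,000 µm² = 10,000 × k × A / area in µm².

7. Record the plug-in's origin, the threshold and each k, so that readers can tell whether their numbers are comparable.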